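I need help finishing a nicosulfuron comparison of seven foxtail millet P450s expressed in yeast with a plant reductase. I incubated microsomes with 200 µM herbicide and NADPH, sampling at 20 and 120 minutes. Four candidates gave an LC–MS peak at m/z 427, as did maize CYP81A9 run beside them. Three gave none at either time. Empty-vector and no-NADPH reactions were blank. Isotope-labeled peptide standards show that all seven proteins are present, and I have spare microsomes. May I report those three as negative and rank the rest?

Dismissing your three blanks as inconclusive would throw away usable results. Such doubt is warranted when a format has not been shown to work for the herbicide in question. Intact yeast can miss nicosulfuron oxidation, for instance, and microsomes can miss pinoxaden or clodinafop oxidation. Here, CYP81A9 turned over your very substrate under your microsomal conditions. You can proceed without adding whole-cell feeding.

1. Confirm the m/z 427 product by accurate mass and fragmentation, comparing it with the CYP81A9 product. Your blanks already show that it requires NADPH and the introduced enzyme.

2. Report the three negatives as showing no detectable nicosulfuron hydroxylation within 120 minutes. Give your detection limit and their expression levels, since very slow turnover could fall below that limit.

3. Use CYP81A9 to vary incubation time and protein loading, and select conditions where product rises linearly with both.

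4. If your existing measurements fall outside that range, repeat the four positives with the same controls. The starting recipe is 250 µg microsomal protein, 200 µM nicosulfuron, and 1 mM NADPH in 100 µL of 50 mM Tris-HCl, pH 7.5, at 28 °C. Adjust time and protein as needed.

5. Quench with an equal volume of acetonitrile:hydrochloric acid (99:1), centrifuge, and inject 5 µL without delay, because acid hydrolyzes sulfonylureas.

6. Calculate each P450 amount by multiplying its unique peptide's light-to-heavy ratio by the amount of standard, then scale to the protein in the reaction. Expression can differ more than a hundredfold, so this can change the order.

7. Rank the four using turnover = product formed ÷ (incubation time × P450 amount). Describe these as rates at 200 µM, which may not be saturating. Peptide measurements also count inactive protein, so the functional enzymes may be faster than your figures suggest.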